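A bright spot in chromosome orientation FISH is easily taken as proof that a BrdU-labeled DNA strand was digested away, exposing its partner to the probe. Yet fly testes fixed in strong acetic acid light up without any BrdU, probably because acid nicks the DNA and admits the digesting enzyme.

A fluorescent protein can be just as deceptive. When the cysteine intended for a maleimide dye is tied up in a disulfide, overnight labeling puts dye on amines instead. In each case, a treatment reacts somewhere unplanned, and the readout cannot distinguish the result from the intended event.

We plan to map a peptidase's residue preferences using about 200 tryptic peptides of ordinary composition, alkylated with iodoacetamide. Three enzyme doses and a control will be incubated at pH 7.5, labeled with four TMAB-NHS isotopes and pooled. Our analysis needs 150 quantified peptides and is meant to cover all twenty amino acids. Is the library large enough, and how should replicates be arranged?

The count assumes that four separate reagent preparations do nothing except attach a label. Wherever they also attack other groups, the expected molecule dwindles for reasons unrelated to the experiment. Here the tag stands where the fixative and dye stood, but the false evidence is a missing signal. Loss in an enzyme channel invents a preference, while loss in the control can conceal one.

Which residues suffer has to be known: TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys. Alkylation should protect Cys, but leaves the other two exposed. Search for additions of 125.897, 251.793 and 24.995 Da, and by default exclude every peptide containing any of the three, including unmodified forms. That may leave only about 100, so enlarge the library to comfortably over 300. Reassign tags between replicates, and report preferences for Cys, Tyr and His as untested.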